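A system described as off often retains a little activity, and a little can be enough when an experiment runs for hours. Consider Pichia yeast that secrete a protein abundantly when given methanol. On a colony blot, they can stain just as darkly with none. The promoter is probably slightly active, while the membrane gathers product and the stain amplifies it. In general, reducing a process need not reduce its final effect in proportion.

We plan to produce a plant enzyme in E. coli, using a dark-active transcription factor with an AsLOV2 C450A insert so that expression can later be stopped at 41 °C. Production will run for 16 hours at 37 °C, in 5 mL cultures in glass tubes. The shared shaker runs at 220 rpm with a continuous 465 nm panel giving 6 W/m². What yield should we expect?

Expecting full yield treats a weakened response as a missing one throughout a long incubation. The mutation corresponds to withholding methanol, and the night of illumination to the hours on the membrane. The chemistry differs, and so does the direction: here the surviving response shuts expression down, so a poor harvest could be wrongly blamed on the enzyme.

Although C450A tolerates brief handling light, this exposure switches such hybrids off, even with shaking. Expect low yield. Tenfold or greater repression is a first estimate, borrowed from the response to heat.

1. Turn off the panel or shield the tubes, preserving air exchange.
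2. Confirm that the cultures are at 37 °C.
3. In the first run, include an exposed tube, plus lit and dark insert-free controls, and compare enzyme per unit density.
4. Keep production cultures dark until harvest, when ordinary room light is acceptable.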